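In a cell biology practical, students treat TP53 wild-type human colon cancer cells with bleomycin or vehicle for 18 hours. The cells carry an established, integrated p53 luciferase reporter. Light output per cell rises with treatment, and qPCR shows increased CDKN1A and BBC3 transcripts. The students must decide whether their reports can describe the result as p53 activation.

Question 1: When can a reporter and its endogenous targets agree and still mislead?

Answer: This can happen when an intercalator, such as doxorubicin, destabilizes nucleosomes. Disrupted chromatin can raise both readouts without p53. Attributing that response to p53 requires matched p53-deficient cells and a control drug that damages DNA without evicting histones. The evidence is limited and differs between laboratories, so run that check yourself whenever you study such a compound.

Question 2: Does that concern apply to this practical?

Answer: It does not, because the drug is bleomycin. It breaks DNA while leaving nucleosomes in place, and the resulting damage signaling is a well-established route to p53 activation. Bleomycin is in fact one of the drugs used as the p53-dependent control when intercalators are tested.

Question 3: What should the students report?

Answer: They should divide treated by vehicle values for luminescence per cell and for normalized transcript levels, show the variation among replicates, and interpret the increases as the expected p53 response to DNA damage. No chromatin assays are needed.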